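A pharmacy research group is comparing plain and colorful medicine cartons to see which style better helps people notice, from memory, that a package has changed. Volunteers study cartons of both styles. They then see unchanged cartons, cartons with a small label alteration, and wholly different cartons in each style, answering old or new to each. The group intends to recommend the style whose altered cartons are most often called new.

**1. Why might this rule select the worse style?**

An altered carton is called new when someone detects the alteration, but also when the earlier carton never comes to mind. A style that leaves little impression can therefore look excellent. Asking for confidence would not untangle these routes.

**2. What should the group collect and calculate instead?**

It should offer "old" for identical, "similar" for resembling a studied carton, and "new" for completely unfamiliar, using one script for everyone. Each volunteer's score for a style is P(similar | altered) − P(similar | wholly different). The subtraction allows for a general readiness to call that style similar. A paired comparison of these scores may favor the opposite style from one based on "new."

**3. If plain cartons score lower, how can the group find out why?**

It should see which answers replaced "similar." More "old" answers suggest overlooked alterations, whereas more "new" answers suggest unretrieved originals. The evidence comes from scenes viewed by young adults, so the group should also pilot with its intended users and check that unchanged cartons seldom draw "similar."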